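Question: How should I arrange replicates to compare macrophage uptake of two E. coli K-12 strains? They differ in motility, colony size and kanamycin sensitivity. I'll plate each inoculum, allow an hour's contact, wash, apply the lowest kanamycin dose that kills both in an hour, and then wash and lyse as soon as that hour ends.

Best answer: Unequal starting numbers needn't trouble you, since you measure both inocula.

You do rely on host cells to shelter unequally vulnerable strains, and such shelter can fail with time, probably because cells swallow medium. Even low kanamycin, left for seven more hours, can cut intracellular counts and make the sensitive strain look less fit. Survival assays therefore need drug-free incubation, with supernatants plated for regrowth.

Your experiment, however, ends with the short kill, so that prolonged exposure never happens. This is the standard way to measure uptake. Run triplicate wells on at least three days, with both strains on each plate. Calculate 100 × lysate count / inoculum count, average each day's wells, and compare the strains paired by day.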